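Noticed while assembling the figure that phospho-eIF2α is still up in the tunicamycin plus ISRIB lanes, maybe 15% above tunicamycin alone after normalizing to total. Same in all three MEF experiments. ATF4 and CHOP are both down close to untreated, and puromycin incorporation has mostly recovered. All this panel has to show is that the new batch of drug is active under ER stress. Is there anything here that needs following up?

No, that is what active ISRIB should look like. It acts downstream of eIF2α phosphorylation, making eIF2B less sensitive to inhibition, so phospho-eIF2α stays up while ATF4 and CHOP fall and translation recovers.

The extra 15% is small for a Western, but would make sense if real, because ISRIB reduces induction of GADD34, which normally helps dephosphorylate eIF2α. You don't need to test that to validate the batch.

Keep the phospho blot in the panel, since it shows that the cells were still stressed. For the legend, you could write, “ISRIB suppressed tunicamycin-induced ATF4 and CHOP and largely restored protein synthesis without reducing eIF2α phosphorylation, consistent with its action on eIF2B (n = 3).”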